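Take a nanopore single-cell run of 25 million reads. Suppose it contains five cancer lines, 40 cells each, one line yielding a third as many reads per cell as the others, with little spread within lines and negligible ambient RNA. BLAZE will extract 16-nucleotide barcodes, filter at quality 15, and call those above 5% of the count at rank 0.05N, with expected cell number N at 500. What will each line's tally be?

It helps to work out where the cutoff lands. You have 160 cells at full depth and 40 at a third of that, so 25 million reads gives roughly 144,000 per ordinary cell and 48,000 per low-yield cell. Barcode extraction and quality filtering will reduce both by a similar fraction. With N at 500, the reference is the barcode at rank 25, which sits among the 160 high-yield cells. Five per cent of its count is roughly 7,000 to 8,000 reads on the unfiltered scale, leaving the low-yield line six to seven times above the threshold.

You might worry that entering 500 when there are only 200 cells will pull the tally towards your guess. But N only selects the reference rank and sets no quota. The correct value of 200 would select rank 10, whose count is almost the same given the small spread. N would have to exceed about 4,000 before the reference fell beyond the real cells and the cutoff collapsed into the background. Your guess is nowhere near that.

The other possibility is that sequencing errors create extra barcodes from these deeply sequenced cells. A single wrong sequence would need to collect about 5% of a high-yield cell's filtered count. Quality filtering removes most error-prone reads, the remaining errors are spread over many variants, and BLAZE checks candidates against the 10x barcode list. An occasional stray is possible, but a substantial excess is unlikely, and negligible ambient RNA keeps empty droplets well below the cutoff.

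You should get about 40 cells for each of the five lines, including the low-yield one, for about 200 in total. That line will appear as a lower shoulder on the barcode rank plot, with fewer reads per cell but its full tally.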